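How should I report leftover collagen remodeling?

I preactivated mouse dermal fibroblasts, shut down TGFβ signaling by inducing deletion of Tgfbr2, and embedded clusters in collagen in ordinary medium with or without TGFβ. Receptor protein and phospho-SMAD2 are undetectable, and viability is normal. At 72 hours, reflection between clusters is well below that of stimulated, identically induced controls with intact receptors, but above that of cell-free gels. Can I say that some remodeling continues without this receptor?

Most people would confirm that signaling is off, check survival and compare with matched controls, and that is the right approach here.

That reasoning can fail when the receptor is blocked with a high dose of a kinase inhibitor. At 20 µM, LY2109761 can itself provoke remodeling through MEK–ERK while SMAD and viability look reassuring, which calls for a titration and drug-only wells. You removed the receptor genetically, so your gels contain no such compound and there is nothing to titrate.

Subtract the cell-free background and plot both genotypes with and without TGFβ. Within each genotype, take the stimulated signal minus the unstimulated signal as the TGFβ response. The fraction lost is 1 − (knockout response/control response). Calculate it for each independent cell preparation and give the mean with a confidence interval.

You can then report that the remaining remodeling does not require continued signaling through this receptor. To attribute it specifically to earlier activation, compare with never-activated cells, since fibroblasts also pull on collagen at baseline.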